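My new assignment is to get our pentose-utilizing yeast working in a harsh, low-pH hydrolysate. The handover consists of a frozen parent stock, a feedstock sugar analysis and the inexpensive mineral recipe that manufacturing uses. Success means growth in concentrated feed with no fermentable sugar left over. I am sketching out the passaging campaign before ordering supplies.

What will my transfers actually reward? If underfed cultures stall before their last substrate, xylose, probably just survival and starting quickly. So I'm ordering yeast extract, at 10 g/L for most lines, to carry them to high density and through the xylose. Some should keep that ability on manufacturing's recipe. I'll dilute back to OD600 0.1 or lower, because heavy inocula mask sensitivity. Afterwards, clones from each line must prove themselves in concentrated cheap medium, judged first on xylose remaining and biomass. The evidence is modest, so I'll keep a couple of mineral lines and compare sugars.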